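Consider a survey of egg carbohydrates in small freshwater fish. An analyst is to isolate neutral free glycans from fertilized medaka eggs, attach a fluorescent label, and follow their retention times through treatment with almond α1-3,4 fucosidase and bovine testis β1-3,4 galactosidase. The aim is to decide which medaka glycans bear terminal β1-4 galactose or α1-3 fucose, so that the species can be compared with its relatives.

A negative digest is informative only if the enzyme could have removed the residue. In zebrafish eggs, free glycans assigned a Galβ1-4Gal cap can resist both of these enzymes even though the residues sought are thought to be present. That finding is descriptive rather than numerical, and whether it holds in medaka remains open. The analyst can check in three stages.

First, determine each composition by LC-MS. Subtract the core hexoses and one galactose per antenna. Any remainder suggests a cap without establishing its identity or linkage.

Second, digest an authentic capped, fucosylated glycan beside Galβ1-4GlcNAc and Lewis x controls. Use each enzyme at its standard dose and at an exploratory tenfold dose. Success with the ordinary controls alone says nothing about the cap.

Third, count the residues released by MS, since an uncapped antenna may digest while its capped neighbor remains whole.

Uncapped antennae are read in the usual way. For suspected caps, record absence only with a validated digest or independent structural support, and otherwise record "resistant, unresolved".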